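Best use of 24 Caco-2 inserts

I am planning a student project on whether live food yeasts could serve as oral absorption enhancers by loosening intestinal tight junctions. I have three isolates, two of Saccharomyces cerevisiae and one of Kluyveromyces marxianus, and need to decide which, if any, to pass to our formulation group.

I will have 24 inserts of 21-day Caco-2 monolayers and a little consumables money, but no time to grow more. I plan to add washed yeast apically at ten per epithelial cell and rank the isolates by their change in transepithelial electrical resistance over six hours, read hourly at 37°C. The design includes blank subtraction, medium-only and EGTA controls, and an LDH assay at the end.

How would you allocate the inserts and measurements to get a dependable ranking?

Your formulation group needs an isolate that lets a drug across the epithelium, whereas resistance tells you how easily small ions cross. The two can diverge because ions pass through narrow claudin pores, while larger molecules depend on rarer, wider openings. An isolate could therefore give the biggest resistance drop and do little for a peptide. More replicates would not reveal that, and you have no second batch in which to check the winner.

Most other worries are already covered. Reading at 37°C limits temperature artefacts, the medium controls capture drift from repeated handling, EGTA shows that the junctions can open, and LDH should expose substantial cell killing. Live yeast can acidify the medium, though at this dose over six hours I would expect normal buffering to keep that modest.

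Fortunately, you can measure passage in the same inserts during the same run. Fluorescent 4 kDa dextran is inexpensive, should not disturb resistance, and is unlikely to be consumed by these yeasts. I am confident it will make the choice more relevant, although isolates with similar effects may still tie.

I would give five inserts to each isolate, six to medium alone and three to EGTA, balancing starting resistance across groups. Use extra cell-free inserts for blanks, since they need no growing time. Add FITC-dextran apically at 1 mg/mL along with every treatment, keep your hourly readings, and sample the basolateral side at two, four and six hours. Replace the volume each time and account for that dilution when calculating apparent permeability. Because fluorescein dims in acid, read samples and standards in the same well-buffered solution.

Rank the isolates by dextran permeability relative to medium alone, with resistance as supporting evidence. Pass on the best one only if it clearly raises flux without raising LDH, and if none does, recommend none.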